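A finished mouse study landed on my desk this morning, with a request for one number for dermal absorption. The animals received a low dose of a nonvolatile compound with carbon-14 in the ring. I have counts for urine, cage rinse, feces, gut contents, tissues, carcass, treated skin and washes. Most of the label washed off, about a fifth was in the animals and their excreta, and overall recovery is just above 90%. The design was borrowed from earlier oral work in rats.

The recovery looks respectable until I set the gap beside the absorbed amount. Nearly a tenth of the dose is missing, against only a fifth absorbed, and nobody collected breath. Anything exhaled as CO₂ had to be absorbed first.

Can the rats reassure me? No, because mice can oxidize label that rats hardly exhale, even with a nonvolatile, ring-labelled compound. Finding oral mouse results wouldn't bound it either. With small dermal doses, breath may account for about a quarter of uptake, though that is too poorly established to use as a multiplier. Nor can I declare the whole gap to be CO₂.

So I'll total urine, rinse, feces, gut contents, tissues and carcass, and write: "This is a lower bound and may substantially underestimate absorption, because expired air was not collected." Washed treated skin gets its own line as potentially absorbable.

For a firmer answer, I'll request a repeat at the same dose and duration in sealed flow-through chambers, with iced pairs of isopropanol and then 1 N NaOH traps, and include their counts.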